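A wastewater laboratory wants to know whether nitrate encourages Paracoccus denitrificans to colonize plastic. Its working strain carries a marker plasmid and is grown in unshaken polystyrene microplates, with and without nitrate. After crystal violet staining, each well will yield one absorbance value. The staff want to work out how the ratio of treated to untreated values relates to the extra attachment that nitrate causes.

Begin with where the dye sits. Cells at the air–liquid line bind an amount R, and cells on the oxygen-poor floor bind B. Dissolving everything measures R + B.

Suppose nitrate multiplies only the floor film by k. The measured ratio becomes (R + kB)/(R + B). Writing f = B/(R + B) gives:

**Measured ratio = 1 + f(k − 1).**

For a doubled floor film, this equals 1.8 when f is 0.8, but just 1.1 when f is 0.1. Anything that enlarges R therefore pushes the ratio toward one, and even an empty plasmid can do so.

A single ratio cannot supply both f and k, so the regions must be observed before they are mixed. Photograph dry wells from the side and underneath, score the ring and floor individually, and compare floor staining with and without nitrate. Grow the plasmid-free parent alongside, since it is unknown how widely plasmids affect rings. If rings prove modest, f is large and the ordinary total will serve.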